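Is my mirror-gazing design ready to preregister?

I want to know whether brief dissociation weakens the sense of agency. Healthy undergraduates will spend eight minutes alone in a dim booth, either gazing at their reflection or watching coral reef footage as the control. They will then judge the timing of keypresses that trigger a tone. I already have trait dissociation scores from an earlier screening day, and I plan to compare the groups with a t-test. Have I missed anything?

Best answer: Change the control. Passively watching nature footage alone in dim light can itself raise depersonalization/derealization (DPDR) in people with average or high trait dissociation. With both groups becoming detached, you could lose very roughly half of your agency difference.

Display a neutral art history article instead, with the same booth, lighting and duration. Say, "Please read this article until I ask you to stop." Keep the reef only as a third arm.

Score DPDR and absorption separately at baseline, after induction and after the timing task. Keep that task immediate and short, since effects can fade within about ten minutes. Add an agency questionnaire, because reported and implicit agency can disagree.

Model state scores as condition × time × trait, with a random intercept for participant. Contrast reading against the inducing conditions, then reef against mirror if you keep both.

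Reading can still raise absorption, and evidence for its advantage is modest, so check readers' own DPDR change at low, average and high trait levels. If it rises, a null group difference cannot show that dissociation leaves agency untouched.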